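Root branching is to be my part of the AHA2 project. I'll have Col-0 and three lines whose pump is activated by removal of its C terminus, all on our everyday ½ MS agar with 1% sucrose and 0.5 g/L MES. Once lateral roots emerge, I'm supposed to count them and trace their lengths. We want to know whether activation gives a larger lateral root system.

Is there any reason to change the plates? I know of one with these genotypes: anyone scoring root hairs needs a parallel set on 10 mM MES. The extra proton export acidifies the everyday medium, so hairs fall short of wild type there while exceeding it under strong buffering.

My measurements, though, are all of lateral roots. Those are whole multicellular organs, whereas a hair is an outgrowth of one epidermal cell. The expected gain in lateral root growth is visible on standard medium, so I have no reason to double the plates.

What I do need is consistent scoring. I'll space the seedlings widely enough to tell whose branches are whose, grow wild type on every plate, and photograph them all on the same day. For each plant I'll record the number of emerged laterals and their summed length, then compare lines with Col-0 while accounting for plate differences.

I'll order the usual medium from the kitchen and run the comparison as planned.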